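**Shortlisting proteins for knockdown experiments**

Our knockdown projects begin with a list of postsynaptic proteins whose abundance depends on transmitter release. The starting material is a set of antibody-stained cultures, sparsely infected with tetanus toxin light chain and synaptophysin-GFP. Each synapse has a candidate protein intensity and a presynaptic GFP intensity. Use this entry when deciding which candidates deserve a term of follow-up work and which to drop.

1. Drop nothing because green and nongreen synapses look alike. Toxin can cleave VAMP2 without detectable GFP, so silent neighbors can mask effects at any cutoff.
2. Infect sister cultures sparsely, on the same day, with toxin or reporter-only virus. This provides toxin-free controls.
3. Rank candidates by comparing only GFP-positive synapses between groups, so selection matches. Use coverslip means, blocked by preparation.
4. Before reusing neighbor data, stain for uncleaved VAMP2 and compare nongreen terminals with toxin-free ones. Evidence for hidden silencing is limited, so check its extent here.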